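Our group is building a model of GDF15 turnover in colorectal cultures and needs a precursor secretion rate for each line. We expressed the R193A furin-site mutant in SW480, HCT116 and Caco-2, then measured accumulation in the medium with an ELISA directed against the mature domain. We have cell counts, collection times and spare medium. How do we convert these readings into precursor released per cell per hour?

Dividing the ELISA amount by cells and hours would count mature protein as precursor. R193A removes one site, but each host brings its own proteases, and Caco-2 still produces mature-sized protein.

Each cleaved chain yields one mature domain, so an assay that detects both forms equally measures T = P + M, the molar sum of precursor and mature chains. With processed fraction f = M/(M + P), it follows that P = T(1 − f). Net precursor release is therefore T(1 − f)/(cells × hours). Verify equal detection before applying this.

The crucial point is that f belongs to each line and cannot be borrowed from SW480. Measure it on reducing blots of medium, with vector and wild-type controls for every host, using the 12–15 and 35–40 kDa bands. Account for endogenous GDF15, and remember that matrix-bound precursor goes uncounted.

Scan the whole precursor for arginines separated by two residues, and check that the predicted products retain your epitopes. The motif at 209–212 might explain the escape, but this is untested. Identifying the product's N-terminus would check it.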